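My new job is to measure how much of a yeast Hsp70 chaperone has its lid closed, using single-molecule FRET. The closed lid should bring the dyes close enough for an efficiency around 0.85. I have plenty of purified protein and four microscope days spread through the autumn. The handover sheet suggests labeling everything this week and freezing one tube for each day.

I would rather label a small batch before each day and keep it dark on ice. Labeled EF-Tu can unpredictably gain a population at 0.9–1 after thawing, even with glycerol and flash-freezing, and anything similar here would count as closed lids. That observation covers only one protein and dye pair, so I must check mine. Frozen tubes will be backups, each tested under lid-opening conditions against never-frozen protein. If the fraction above 0.9 rises beyond fresh replicate variation, I will relabel. If thawed tubes repeatedly match, routine freezing is reasonable.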